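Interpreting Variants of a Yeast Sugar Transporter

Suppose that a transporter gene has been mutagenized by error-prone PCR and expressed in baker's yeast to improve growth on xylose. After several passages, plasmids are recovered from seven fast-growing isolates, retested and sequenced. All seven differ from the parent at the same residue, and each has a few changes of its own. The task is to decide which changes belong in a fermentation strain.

Begin by sequencing about four random clones from the library as it stood before the xylose passages. Grow them on glucose, selecting only for the plasmid.

These clones supply what the parent sequence cannot, which is an estimate of starting frequency. Sanger sequencing can overlook a template variant below roughly 15–20%, and a bottleneck in amplification or cloning can make that variant dominant. Its descendants collect different additional errors and so resemble independent discoveries. A neutral change at starting frequency f occurs in all k isolates with probability f^k. For f = 0.9 and seven isolates, that is almost half the time.

Classify changes found in both groups as probable background. Among the rest, favor different substitutions that cluster together or have similar chemistry. Absence from four controls does not establish rarity, so a claim of enrichment requires more of them.

Finally, build each candidate and the shared change separately into a clonally purified, verified parent, and compare growth with that parent in fresh yeast. Retest unsuccessful candidates together with the shared change, since they may depend on it.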